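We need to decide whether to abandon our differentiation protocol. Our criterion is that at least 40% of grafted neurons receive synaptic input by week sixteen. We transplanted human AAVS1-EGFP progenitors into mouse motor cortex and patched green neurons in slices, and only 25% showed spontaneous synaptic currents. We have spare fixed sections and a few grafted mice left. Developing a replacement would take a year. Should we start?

Keep the protocol until you know what share of the human neurons were green enough to patch. EGFP can be silenced as progenitors become neurons, and AAVS1 does not guarantee protection. You may have passed over the best-connected cells.

In the spare sections, mark cells positive for human nuclear antigen and NeuN without viewing EGFP. Then score their unamplified fluorescence, calibrated against live slices, to obtain each mouse's targetable fraction, f.

The overall proportion with input is p = 0.25f + (1 − f)u, where u is the proportion among unseen neurons. Ignoring sampling error, your criterion is out of reach if f exceeds 0.8. If f were 0.6, however, p could be anywhere from 15% to 55%, leaving the decision open.

In that case, use the remaining mice to measure u. Patch dark cells with a red dye in the pipette and verify afterward that they are human neurons. Support for a maturity bias is only qualitative, and these cells may prove equally immature. Base the decision on p and its uncertainty.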